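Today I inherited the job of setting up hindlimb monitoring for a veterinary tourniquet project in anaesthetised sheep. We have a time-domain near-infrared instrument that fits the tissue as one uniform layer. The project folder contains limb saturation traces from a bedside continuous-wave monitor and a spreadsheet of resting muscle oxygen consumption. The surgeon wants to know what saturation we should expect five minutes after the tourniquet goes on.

Neither item in the folder gives me the slope this instrument will report. The traces carry another device's sampling volume and scattering assumptions. The spreadsheet describes muscle, whereas our fit also includes skin and fat. I must also resist assuming that greater depth sensitivity guarantees a steeper decline.

The possible error is large. On resting human forearm, a time-domain reading may lose around 4 points per minute, less than half the pace of some clinical monitors. Over five minutes, that changes a prediction by tens of points. Even the human evidence is limited, so I cannot treat either that rate or that ratio as a sheep value.

I will look for measurements matching our instrument type, fibre spacing, species and muscle, then run a pilot. I will standardise the site, measure the fat over it, and confirm by Doppler that distal flow stops. A gentle decline would not by itself mean the tourniquet leaks.

From the first-minute slope, I will calculate baseline minus five times the rate and check it against the actual five-minute reading. The surgeon gets a number after that.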